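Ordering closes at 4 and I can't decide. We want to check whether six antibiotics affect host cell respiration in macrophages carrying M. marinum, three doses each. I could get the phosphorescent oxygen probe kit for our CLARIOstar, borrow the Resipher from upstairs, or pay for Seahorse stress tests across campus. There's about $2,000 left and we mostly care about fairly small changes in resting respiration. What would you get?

I'd borrow the Resipher and spend the money on sensing lids. Following each well before and after dosing helps resolve small changes, and recording for days catches antibiotics that slowly impair mitochondrial translation. Before 4, confirm that it's free, that the owners accept M. marinum, and which plates and lids it takes. Many lids read only 32 wells, so get a price for enough to cover repeats.

Here is how I'd run it:

1. Pilot the density, starting around 50,000 to 100,000 macrophages per well (fewer for a dividing line), at an MOI near 1 and your usual infection temperature, typically 32 to 33 °C.
2. Screen the top doses first. Six drugs plus vehicle in quadruplicate, with four cell-free blanks, fills 32 wells. Save the full dose series for hits, with three independent experiments.
3. Record several hours of stable baseline, dose, and follow for 48 to 72 hours. Keep volumes identical and ignore the readings just after handling.
4. Run matching uninfected cells, and check bacteria alone in the pilot. M. marinum consumes oxygen too, so killing it can look like host inhibition.
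5. Finish with cell counts and CFU or bacterial fluorescence, since better macrophage survival also changes the signal.

Choose the Seahorse if the Resipher is unavailable, the pilot signal is too weak, or you expect effects within minutes. Ask the core about BSL-2 samples and running at your temperature. Otherwise, keep any leftover money for a stress test or two on the hits, which can reveal lost spare capacity even when resting respiration looks normal. In your first stress test, include matched wells with vehicle replacing FCCP, which may inflate the rotenone/antimycin background in heavily infected macrophages. If they finish lower, use each condition's FCCP-free background for basal respiration and proton leak.

I'd skip the probe kit, as it suits large effects and would probably lose yours in the noise.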